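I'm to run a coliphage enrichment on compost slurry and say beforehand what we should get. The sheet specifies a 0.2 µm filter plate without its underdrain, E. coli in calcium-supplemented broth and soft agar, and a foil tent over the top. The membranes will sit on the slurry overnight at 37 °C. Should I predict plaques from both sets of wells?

I'm being asked to assume that a few drops, open to warm air, will last because they touch something wet. Yet a porous connection lets water out as well as in, and needn't replace what evaporates.

A foil tent is effectively a loose lid, and loosely lidded wells lose volume, probably to evaporation, drainage or both. As written, I'd predict weakened broth titres and quite possibly blank agar wells. We could dismiss perfectly good compost.

I'll swap the tent for adhesive PCR film, firmly stuck to every rim with no force on the membranes. Closing the wells won't keep phages out or prevent their amplification. The assembly goes in a lidded tray with Parafilm round the join. I'll record the levels tonight, and if they have fallen tomorrow, I'll repeat with a better seal before calling the compost negative.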